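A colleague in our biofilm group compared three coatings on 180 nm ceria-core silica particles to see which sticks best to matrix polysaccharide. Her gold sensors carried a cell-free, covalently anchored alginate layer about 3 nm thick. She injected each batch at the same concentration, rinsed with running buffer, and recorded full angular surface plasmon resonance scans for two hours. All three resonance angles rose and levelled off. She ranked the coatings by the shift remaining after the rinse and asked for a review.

Subtract the buffer-only shift from each post-rinse angle shift and rank by what remains, much as she did. Angle rankings become unreliable when particles enter a living biofilm, because loosening near the gold can lower the angle for hours and conceal their arrival. Reflectivity at the dip minimum is then the better early indicator. Her sensors, however, carry only a few nanometres of anchored polymer, so there is no biomass to move out of the sensing region. Provided the differences exceed replicate variation, her ranking stands.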